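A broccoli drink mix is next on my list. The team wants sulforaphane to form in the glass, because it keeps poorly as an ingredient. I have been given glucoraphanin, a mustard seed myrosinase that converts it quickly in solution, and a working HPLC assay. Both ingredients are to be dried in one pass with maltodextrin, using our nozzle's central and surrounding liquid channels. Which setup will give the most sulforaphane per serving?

Most people would tuck myrosinase into the central channel to spare it from heat. However, the core dries last, and small glucoraphanin molecules could diffuse in and be consumed before the powder is collected. A large enzyme fed outside should instead be trapped early in the solidifying surface. For garlic's alliinase, the sheltered position sacrifices a fifth or more of the product.

So I will begin with glucoraphanin inside and myrosinase outside, each in 3% maltodextrin at 2.5 mL/min, using a 120 °C inlet and an outlet of 50 °C at most. I will also make the reverse, because this reasoning is borrowed from garlic, and myrosinase may be slower or more sensitive to the surface.

My reference will be separately dried powders blended at identical loadings. I will dissolve all three, allow an hour, confirm that conversion has leveled off, and compare sulforaphane. Any low sample gets fresh myrosinase. Recovery points to insufficient active enzyme, while no recovery points to substrate already lost. All powders stay sealed and dry.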